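Dear colleague,

Anyone testing sports drinks is inclined to assume that water swallowed and not passed as urine has stayed in the body. With a concentrated milk drink, though, unabsorbed carbohydrate can carry water out in the stool. The calculation rewards the drink for water that the athlete has lost.

Materials scientists can be similarly generous when they infer nanoparticle mass from total iron. Warm citric acid may have etched much of that iron out of the particles, yet the assay finds it all. Each figure contains a hidden extra, whose size changes with the treatment being studied. This brings me to your project.

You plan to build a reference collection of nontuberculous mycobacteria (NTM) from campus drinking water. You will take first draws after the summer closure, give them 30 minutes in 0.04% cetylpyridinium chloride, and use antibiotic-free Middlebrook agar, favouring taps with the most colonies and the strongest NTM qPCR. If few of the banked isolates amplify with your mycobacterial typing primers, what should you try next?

You are treating everything left after a clean-up step as the thing you want, and the dirtier the input, the more that can flatter the yield. Other surviving bacteria are your stool water and your etched iron. You could spend weeks adjusting a sound PCR on isolates that were never mycobacteria.

Your pretreatment only reduces competitors. In stagnant, high-background water, the fullest plates may give under 10% confirmed NTM, while cleaner taps give three quarters or better. Strong qPCR doesn't authenticate the colonies, because stagnation can encourage both populations.

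Resample before and after full flushing, and let heterotrophic plate counts guide you. Below about 200 CFU/mL is promising, and several thousand is suspect. Identify at least a tenth of the colonies, picked randomly, by MALDI-TOF with bead beating and a mycobacterial positive control. Check unidentified ones by acid-fast staining or sequencing, then choose your taps by confirmed yield and bank only the verified isolates.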